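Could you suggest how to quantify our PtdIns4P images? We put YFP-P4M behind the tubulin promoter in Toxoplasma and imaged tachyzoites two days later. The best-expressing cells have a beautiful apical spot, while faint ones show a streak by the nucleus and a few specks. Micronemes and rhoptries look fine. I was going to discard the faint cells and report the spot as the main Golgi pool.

Keep the faint cells, which probably show the native distribution. At high levels, P4M can generate that spot by causing small vesicles of dense granule cargo to accumulate, while sparing micronemes and rhoptries.

Before quantifying anything, stain GRA3 in your transfectants and in untransfected parasites. Bin by total YFP, then judge granule clustering with YFP switched off. Map PtdIns4P only in bins that resemble untransfected cells, ideally repeating with the weaker binder GOLPH3. If the spot coincides with a GRA3 clump that untransfected parasites lack, describe it as induced by the probe.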